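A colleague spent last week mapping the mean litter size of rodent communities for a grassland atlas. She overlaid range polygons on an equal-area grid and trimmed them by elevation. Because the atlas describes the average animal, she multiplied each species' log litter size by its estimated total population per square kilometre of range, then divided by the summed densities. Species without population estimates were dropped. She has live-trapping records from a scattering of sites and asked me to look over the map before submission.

My main recommendation is to rebuild the map with every species weighted equally, restoring those she dropped. Each cell then gets Σt/S, where t is log litter size and S is the number of species present.

Her weights assume that a vole is as dense in marginal country as in its best meadows. A few such species can dictate values in cells where they hardly occur. Equal weighting avoids that error, and it introduces little bias unless local abundance is related to litter size.

That relationship is plausible in rodents, and the case for equal weights rests mainly on winter birds, so she should check. Within each trapping site, she can correlate log abundance with log litter size. At widely spaced, held-out sites, she should calculate Σnt/Σn, with n as captures per trap-night, and regress each map's values on those means. She should report R² and slope, repeating the comparison with matching species lists. Her original weights should stay only if they perform better. Either way, the caption should warn that high values are probably underestimated.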